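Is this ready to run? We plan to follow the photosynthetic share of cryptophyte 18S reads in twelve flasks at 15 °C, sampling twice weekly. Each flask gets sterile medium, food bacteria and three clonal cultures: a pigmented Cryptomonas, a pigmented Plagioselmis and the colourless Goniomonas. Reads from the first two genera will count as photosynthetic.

Best answer: You are letting a name vouch for a function, which goes wrong when unexamined organisms answer to the same name. In stool from people with short bowel syndrome, for example, several bile acid conversion genes turn up where the products are nearly absent, probably because other bacteria carry similar genes. In reservoir water, cells without chloroplasts apparently get assigned to photosynthetic cryptophyte genera, inflating the curve even after the known heterotrophs, CRY1 and Goniomonas, are dropped.

That requires unknown cryptophytes, and your flasks hold only three known clones. Both of those you retain are pigmented, so scoring cells for plastids would reveal no hidden group. Assign the reads by genus and run it as planned.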